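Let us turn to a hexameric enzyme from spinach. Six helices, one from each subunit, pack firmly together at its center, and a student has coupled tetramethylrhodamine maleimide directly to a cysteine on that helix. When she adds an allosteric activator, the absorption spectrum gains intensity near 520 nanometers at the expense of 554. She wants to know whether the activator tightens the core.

Spectra like hers arise when two rhodamines stack like plates. To do that, they must be within reach, and they must be free to turn. A cramped core with stubby tethers can satisfy the first requirement and deny the second. Loosen it, and stacking may grow while the helices part. This explanation is tentative and rests on little evidence, but it means her spectrum cannot settle the direction. It can label states once she calibrates it on known ones.

What should she measure? Excitation hops between these dyes over roughly four to five nanometers without stacking, scrambling polarization. We call that homo-FRET. She labels one sample at five percent of subunits and another at fifty, then titrates both. Anisotropy is parallel minus perpendicular intensity, divided by parallel plus twice perpendicular, after correcting for detector bias.

Tightening lowers the crowded sample's anisotropy, and spreading raises it. But two things must hold still. One is the sparse sample's anisotropy, which would expose altered dye mobility. The other is the lifetime across all samples, because quenching can imitate spreading.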